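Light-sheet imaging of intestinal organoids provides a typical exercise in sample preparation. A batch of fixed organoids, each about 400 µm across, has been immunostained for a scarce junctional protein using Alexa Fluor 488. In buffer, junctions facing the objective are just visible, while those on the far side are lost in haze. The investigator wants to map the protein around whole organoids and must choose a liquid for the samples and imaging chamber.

A map made hastily in standard RIMS could show gaps where weakly stained junctions exist. RIMS contains roughly 80-88% w/v iohexol (Histodenz), and iodinated contrast agents dim xanthene dyes, including Alexa Fluor 488. Because the loss grows with concentration, the remedy is to use less iohexol and supply the remaining refractive index with other solutes.

OPTIClear achieves an index of 1.47-1.48 with 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v in water, adjusted to pH 7-8 with hydrochloric acid. Confirm that the optics and chamber suit this liquid. Gently agitate washed organoids in at least three times their volume at 37 °C, for which six hours is usually sufficient. Image promptly in the same solution, then store them in PBS, since prolonged immersion reduces signal.

Some dimming remains, and the supporting evidence comes mainly from dye tests and human brain. Spare organoids should therefore be imaged before and after immersion in each candidate at fixed settings. Adopt the brightest medium that reveals the far side.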